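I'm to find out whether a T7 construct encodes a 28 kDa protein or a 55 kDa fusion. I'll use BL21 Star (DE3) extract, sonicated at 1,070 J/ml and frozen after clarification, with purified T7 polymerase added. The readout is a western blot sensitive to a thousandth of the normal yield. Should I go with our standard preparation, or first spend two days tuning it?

Too little polymerase would be the obvious fear, but I'm adding my own. What catches my eye is the heavy processing, since overdriving a step can reduce useful output. At this energy extract can lose activity, which an hour at 37°C and another spin help recover. At about 540 J/ml it does well without them.

For that loss to mislead me, though, my answer would have to depend on the amount made. I'm reading a band's position. A weaker extract won't turn 55 kDa into 28, and the blot has sensitivity to spare.

So I'll take the standard preparation: clarify, freeze, express, and run the product beside a size ladder. Tuning would only darken the same band.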